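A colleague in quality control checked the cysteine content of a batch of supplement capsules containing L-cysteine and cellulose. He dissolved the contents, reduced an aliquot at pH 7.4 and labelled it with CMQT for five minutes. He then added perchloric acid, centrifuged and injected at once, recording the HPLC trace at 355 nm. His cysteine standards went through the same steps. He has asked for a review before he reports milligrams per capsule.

His prompt injection is sound. It would fail if he were measuring HPPTCA, the adduct of cysteine and pyridoxal phosphate, whose sulfur is tied up in a ring. That compound picks up residual CMQT only after acidification and needs about five hours at room temperature to give its full peak.

These capsules contain no pyridoxal phosphate, and the analyte is cysteine itself, which is labelled within minutes at pH 7.4. Waiting would gain him nothing. He should apply his standard curve and dilution factor and report the result.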